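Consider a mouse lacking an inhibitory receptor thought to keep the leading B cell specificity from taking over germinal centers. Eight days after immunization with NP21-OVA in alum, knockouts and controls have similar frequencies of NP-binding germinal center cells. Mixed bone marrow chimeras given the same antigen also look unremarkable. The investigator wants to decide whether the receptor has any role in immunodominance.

Neither result settles the matter. Such dense haptenation nearly excludes OVA-specific competitors, leaving NP little to gain. The chimeras share this ceiling and test competition between genotypes, a different question.

Lower the density until both specificities coexist. Use about 3 NP per OVA to favor OVA and about 9 to favor NP, verifying each batch in wild-type mice. Stain for both, then compare the ratio of normally dominant to subdominant cells between genotypes. If the receptor restrains dominance, its loss should favor OVA with the first conjugate and NP with the second.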